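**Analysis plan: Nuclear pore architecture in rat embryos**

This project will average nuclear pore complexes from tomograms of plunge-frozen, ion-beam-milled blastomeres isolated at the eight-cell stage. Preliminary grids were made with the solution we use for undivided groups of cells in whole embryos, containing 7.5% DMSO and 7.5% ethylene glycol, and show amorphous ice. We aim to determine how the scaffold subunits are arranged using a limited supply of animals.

Before the main acquisition, we will titrate cryoprotectant downward, because amorphous ice can conceal an excess that erodes contrast and degrades alignment. Our benchmark is the isolated 6/8-cell mouse blastomere, for which 2.33% of each solute suffices and 1.75% does not.

As that threshold is unverified in rat, we will screen well-separated cells at 5%, 3.5%, 2.33% and 1.75% of each. Contrast will be compared with the preliminary grids at equivalent thickness and defocus. Production data will come from the lowest concentration that vitrifies reproducibly.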